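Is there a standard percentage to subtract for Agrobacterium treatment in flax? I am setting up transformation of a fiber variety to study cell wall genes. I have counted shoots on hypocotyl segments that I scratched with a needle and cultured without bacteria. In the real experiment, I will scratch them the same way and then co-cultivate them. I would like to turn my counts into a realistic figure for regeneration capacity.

No fixed percentage is safe, because you don't yet know the direction of the change. Inoculation often reduces regeneration, and it may in your flax. Yet in immature camelina embryos, it appears able to roughly double shoot formation after wounding while leaving unwounded tissue unaffected. That finding is tentative and supplies no multiplier for flax, but it is a reason not to assume your counts are a maximum.

Measure scratched segments that have gone through real inoculation with your intended strain. Run scratched-only, inoculated-only, and untreated segments at the same time, with at least three dishes of 20 per group. Give them all the same antibiotic for clearing Agrobacterium, and leave out the plant selection agent, which would hide their capacity to regenerate. A scratched group dipped in sterile inoculation medium will separate handling from bacterial effects.

For each dish, divide shoots by starting segments. Compare the change caused by inoculation in scratched tissue with that in unscratched tissue. Use the scratched and inoculated mean as your planning figure, and determine transgenic recovery separately.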